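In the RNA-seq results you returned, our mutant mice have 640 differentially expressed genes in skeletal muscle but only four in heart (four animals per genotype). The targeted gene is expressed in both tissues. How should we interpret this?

Most likely, skeletal muscle is more sensitive to the mutation than heart at this age. Expression in both tissues doesn't imply an equal requirement, and the heart may have a paralogue that covers the loss. However, with four animals per genotype, counts of significant genes depend heavily on noise, so 640 versus four may exaggerate the contrast.

I'd check the following, mostly using the existing data:

1. Compare the quality of the two datasets. Look at PCA plots, depth and dispersion, and confirm each sample's genotype and sex from the reads. One swapped sample or variable atrial contamination could erase a heart signal. Correct verified errors and model any known batch effects.
2. Confirm that the gene is disrupted equally. Inspect coverage across the targeted exon, since a cardiac isoform might bypass it. For a conditional allele, check recombination in heart. If it's a gene trap, splicing around the cassette may leave enough function to spare the heart, so look for normally spliced transcript and full-length protein, and compare with a verified deletion before concluding that the heart doesn't need the gene.
3. Look for a weaker version of the same response. Plot heart against muscle fold changes for the 640 genes, and run ranked gene set enrichment in heart. A shallow positive slope suggests a shared but smaller effect, while a flat one supports muscle specificity.
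4. Test the difference directly. Fit a genotype by tissue interaction, accounting for pairing if the tissues came from the same mice. Significance in only one tissue doesn't establish that they differ.
5. Ask whether the muscle changes are secondary. Increased Myh3, Myh8, macrophage genes and collagens suggest damage and regeneration, while shifts in adult myosins suggest altered fibre types or inconsistent dissection. Histology would help distinguish these.

Also check paralogue expression and the identity of the four heart genes. If they are the target and its chromosomal neighbours, they may reflect only the allele and linked strain background.

If the contrast holds, report a substantial response in skeletal muscle with little detectable change in heart with this allele under these conditions. Calling the heart unaffected would need functional evidence, such as echocardiography in older or stressed animals.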